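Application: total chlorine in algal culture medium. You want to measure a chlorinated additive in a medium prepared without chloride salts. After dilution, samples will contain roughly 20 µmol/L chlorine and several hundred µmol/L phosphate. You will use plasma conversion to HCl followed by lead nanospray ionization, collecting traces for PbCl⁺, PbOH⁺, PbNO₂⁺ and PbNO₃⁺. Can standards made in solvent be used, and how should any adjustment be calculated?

Base any adjustment on the response to added chlorine. A dip in the reagent ions warns that matrix is reaching the ionization region, but it may not tell you how much chlorine signal is lost.

For chloramphenicol in about 500 µmol/L phosphorus as glyphosate, reagent ions fall by nearly a third at the apex while the PbCl⁺ area falls by about a tenth. Scaling one by the other overstates chlorine by roughly 30%. That behavior is known on one instrument, so treat it as something to check for in phosphate medium.

1. Spray 1 mmol/L lead nitrate and set plasma oxygen to 90 mL/min.
2. Inject solvent, solvent with 20 µmol/L added chlorine, diluted medium, and diluted medium with the same addition. Chloramphenicol is a suitable spike.
3. Subtract each unspiked PbCl⁺ area from its spiked partner. Otherwise, chlorine already in the medium can conceal suppression.
4. Divide the difference in medium by the difference in solvent.
5. If this ratio is within your tolerance of one, use solvent standards. If not, dilute further, match the standards to the medium or use standard addition. Subtract any reagent blank.

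This takes extra injections and has not been shown to yield more accurate concentrations than scaling, but it measures the response you depend on.

If you would like to scale by reagent ions, test that first. Run 0, 10 and 20 µmol/L added chlorine in solvent and medium, in triplicate, using flat-topped injections. Read PbCl⁺ and reagent ions on the same plateau. Compare the medium-to-solvent slope ratio with the fraction of reagent ions remaining. A clearly higher slope ratio rules out scaling, without identifying which ion reacts. Equal falls permit scaling of plateau readings in this medium only, never of areas by apex dips. If neither falls, calibrate normally and subtract blanks.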